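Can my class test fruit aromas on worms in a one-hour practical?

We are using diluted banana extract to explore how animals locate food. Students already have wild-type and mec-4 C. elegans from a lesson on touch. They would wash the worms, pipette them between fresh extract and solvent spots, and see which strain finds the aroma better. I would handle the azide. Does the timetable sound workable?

Arrange a later counting session. Washing makes mec-4 huddle for approximately 15 minutes, so wild type would get first use of the aroma. Omitting animals left in the middle would not even things out.

Plate both strains on untreated agar, allow 15 minutes, and check that the huddles are gone. Only then add extract and solvent, followed five minutes later by azide on both spots. Leave all plates equally long, over two hours. Count just the worms immobilized at the spots, and have students compute (extract − solvent) / (extract + solvent).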